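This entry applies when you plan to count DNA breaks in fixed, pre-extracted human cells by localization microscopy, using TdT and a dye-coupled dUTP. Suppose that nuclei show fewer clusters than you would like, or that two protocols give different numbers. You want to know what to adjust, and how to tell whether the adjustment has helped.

**Likely factors.** Short incubations and higher natural dNTP levels reportedly reduce counts, by an unknown amount. Natural nucleotides might outcompete the dye and leave breaks dark, or longer, dye-rich reactions might label other ends. A rise in clusters alone therefore does not demonstrate a fix.

**Starting point.** Mix Click-iT TUNEL buffer (94 µL) and TdT (4 µL), and bring AF568-5-dUTP to 50 µM and combined dNTPs to 10 µM. Leave this on the coverslip for 12 hours at 37 °C in high humidity.

**Test.** Damage some cells, for example with 200 ng/mL neocarzinostatin for an hour, and leave others alone. Put both through the starting reaction, a one-hour version and a 100 µM dNTP version. Add a TdT-free coverslip at each incubation length. Using the same thresholds throughout, work out how many more clusters per nucleus the damaged cells have.

**Action.** Reject any version with substantial TdT-free signal. Of the rest, use the one where damage adds most, even if another has a higher total. If the one-hour version ties for first place, use it and save the night.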